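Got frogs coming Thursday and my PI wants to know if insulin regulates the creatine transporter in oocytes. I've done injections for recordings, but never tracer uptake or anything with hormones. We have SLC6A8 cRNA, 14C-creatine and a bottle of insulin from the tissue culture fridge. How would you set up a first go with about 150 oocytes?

I'd compare SLC6A8 and water-injected oocytes, each with and without one high dose of insulin. Oocytes respond through their own insulin/IGF-1 receptors, so you needn't coexpress one.

- Inject 80 defolliculated oocytes with about 20 ng cRNA and 60 with water. Keep them in ordinary ND96 for three days at 18 °C without serum.
- Check that the bottle is plain insulin rather than ITS, and clear. A 10 mg/mL stock is about 1.7 mM.
- For treatment and uptake, make potassium-free ND96 by replacing its KCl with NaCl, since even 2 mM potassium can hide an oocyte's insulin response.
- First test five oocytes of each type at 15, 30 and 60 minutes of uptake, and pick a time well within the linear range.
- Pretreat 15 to 20 per group for 30 minutes at room temperature with 1 µM insulin or vehicle in potassium-free ND96 with 0.1% BSA.
- Transfer to 500 µL of the same solution containing 20 µM 14C-creatine, typically about 1 µCi/mL.
- Wash four times in ice-cold sodium-free buffer, dissolve intact oocytes singly in 200 µL of 10% SDS, add cocktail and count. Count 10 µL of uptake solution too, for converting to pmol.

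Subtract the matching water controls, then report both fold and absolute changes, since removing potassium can shift basal uptake. If uptake is weak, allow another day or two of expression. If insulin does nothing, try 50 nM IGF-1 and blot for phospho-Akt to check signalling. Confirm any effect in two more frogs, with ordinary ND96 alongside, as potassium-free medium is unphysiological.

Arrange isotope authorisation before Thursday, and rehearse the washes on spares, staggering groups by five minutes.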